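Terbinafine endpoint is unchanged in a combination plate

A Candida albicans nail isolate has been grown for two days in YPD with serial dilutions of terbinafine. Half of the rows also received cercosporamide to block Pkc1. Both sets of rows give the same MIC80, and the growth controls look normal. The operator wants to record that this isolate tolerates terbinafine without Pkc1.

Retest with staurosporine, titrated to preserve about 90% of growth on its own. Cercosporamide can give false negatives with terbinafine and reportedly shields hypersensitive mutants from it. Its success with other ergosterol synthesis inhibitors does not carry over, so verify every pairing separately. Evidence for this interference is limited, but you can look for it by checking whether the inhibitor improves growth at inhibitory terbinafine concentrations. If staurosporine lowers the MIC80, Pkc1 involvement is supported, although this broad kinase inhibitor cannot prove it without genetic confirmation.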